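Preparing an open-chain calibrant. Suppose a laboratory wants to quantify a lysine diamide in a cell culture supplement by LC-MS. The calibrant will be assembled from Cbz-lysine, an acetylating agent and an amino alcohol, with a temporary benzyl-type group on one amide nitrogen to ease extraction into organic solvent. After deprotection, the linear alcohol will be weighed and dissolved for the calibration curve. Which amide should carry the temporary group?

Placement matters when a chain like this must become a 12-membered syringolin B-type lactam by phosphonate olefination. With Cbz protection in solution, 2,4-dimethoxybenzyl (Dmb) on the lysine ε-nitrogen brings closure to roughly 80–90%, whereas Dmb on the amide next to the aldehyde is known to block one precursor.

This calibrant stays linear, so there is no ring closure for the group to help or hinder. Ordinary considerations apply, namely starting material cost, step count and ease of purification. Protect whichever nitrogen is easier to reach from the building blocks in stock.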